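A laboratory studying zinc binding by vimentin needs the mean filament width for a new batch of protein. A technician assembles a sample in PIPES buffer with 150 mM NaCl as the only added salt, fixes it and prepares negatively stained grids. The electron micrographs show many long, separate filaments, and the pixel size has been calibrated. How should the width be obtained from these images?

A structure appears in a micrograph only if it forms, adsorbs to the grid and stays through washing. For each class of structure, the observed number is therefore proportional to N × r, where N is the number formed and r is the fraction retained.

A grid misrepresents the reaction when r is very small for the main product. This is the suspected reason that zinc-induced vimentin bundles are missed, and those reactions should be assembled on a slide and examined unwashed by light microscopy. Here, the only added salt is NaCl. It produces individual filaments, which grids display well and light microscopy cannot resolve. The existing micrographs are therefore the right data.

Draw profiles perpendicular to well-separated filaments, using a consistent definition of the stain boundary. If a profile spans p pixels and each pixel represents s nanometres, its width is w = p × s. Average several positions per filament, then average across filaments from several grid squares. Report the mean and standard deviation, expecting a width near 10 nm.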